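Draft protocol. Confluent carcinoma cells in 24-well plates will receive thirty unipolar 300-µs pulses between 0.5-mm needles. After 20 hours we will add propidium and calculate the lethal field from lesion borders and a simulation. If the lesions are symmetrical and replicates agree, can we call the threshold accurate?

Comments. Every replicate shares one long wait, so any fading of the effect would bias them all alike. Silenced yeast genes similarly seem poorly protected from a polymerase after prolonged exposure, despite strong early protection.

Your lesions could shrink evenly, probably through detachment and repopulation, giving a reproducible but inflated threshold. Long pulses can also cloak a thin cathode in bubbles, changing the field unpredictably. Evidence across labs is mixed, so test both possibilities.

1. Enlarge the cathode to 1.2 mm and watch for gas at the highest voltage.
2. Measure the border at the 0.5-mm anode.
3. Stain at 2–4 hours, checking against separate wells up to 24 hours that this captures the largest lesion after resealing.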